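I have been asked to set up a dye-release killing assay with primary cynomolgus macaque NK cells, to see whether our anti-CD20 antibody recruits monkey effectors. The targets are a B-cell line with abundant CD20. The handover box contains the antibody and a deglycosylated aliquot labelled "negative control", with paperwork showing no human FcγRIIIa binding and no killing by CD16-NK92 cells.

What will define zero? The paperwork says nothing about primary cells, which can be far more responsive than NK92. With human CD56+ effectors, deglycosylated trastuzumab behaves like an antibody some 200-fold weaker, approaching 40% of the intact version's lysis at 1 µg/ml. I can't assume those numbers for macaques or CD20, but I can't trust this label either. If the aliquot kills and I subtract it, I will underestimate the monkey response.

My zero will be each animal's NK cells with targets and no antibody. Both tubes get the same tenfold series, from 0.0001 to 1,000 ng/ml, extended if the parent hasn't levelled off. I'll convert readings with 100 × (sample − spontaneous)/(maximum − spontaneous), take that zero off both curves and fit four-parameter logistics within each animal.

Should the aliquot's curve keep climbing, I'll record its top-dose lysis and how much more antibody it needs for equal lysis. I'll also check for leftover glycosylated material and try F(ab')2 fragments. The word "negative" will apply only to doses that match my zero.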